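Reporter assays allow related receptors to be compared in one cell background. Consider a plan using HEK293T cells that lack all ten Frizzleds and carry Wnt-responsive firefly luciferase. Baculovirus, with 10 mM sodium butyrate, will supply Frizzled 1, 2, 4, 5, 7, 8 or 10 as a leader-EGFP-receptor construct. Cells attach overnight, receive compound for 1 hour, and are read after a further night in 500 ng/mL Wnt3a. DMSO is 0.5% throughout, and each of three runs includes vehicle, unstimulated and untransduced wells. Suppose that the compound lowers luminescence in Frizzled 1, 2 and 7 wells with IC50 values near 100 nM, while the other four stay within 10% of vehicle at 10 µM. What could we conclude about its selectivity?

The light depends on living cells, transcription and active luciferase as well as on Frizzled, so toxicity or luciferase inhibition could mimic antagonism. However, all seven sets share the cells, butyrate and enzyme. A compound acting on that common machinery should dim them all, and differences in signal strength are unlikely to spare four at a hundred times the IC50.

Those four could also look resistant if they were not signalling, perhaps because the extracellular EGFP disturbed trafficking or Wnt binding. That would require a nearly complete loss of response, since each receptor is compared with its own vehicle. Frizzleds generally tolerate N-terminal tags behind a leader, all seven can transmit Wnt3a signals, and your unstimulated and untransduced wells would expose a dead construct. Unequal expression could shift potency, but is a poor explanation for such a large gap that follows the closely related Frizzled 1, 2 and 7 subfamily exactly.

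With the expected Wnt3a induction over those controls, you could conclude that the compound selectively inhibits signalling through Frizzled 1, 2 and 7, by more than about 100-fold over 4, 5, 8 and 10 in this assay. This is functional selectivity, which leaves direct binding and Frizzled 3, 6 and 9 untested.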